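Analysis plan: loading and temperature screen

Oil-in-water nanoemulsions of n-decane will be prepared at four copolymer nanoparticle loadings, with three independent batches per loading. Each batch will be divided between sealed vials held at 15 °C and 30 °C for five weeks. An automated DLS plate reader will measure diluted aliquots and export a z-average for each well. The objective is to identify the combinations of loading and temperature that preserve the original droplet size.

The primary outcome will be the change in width of the volume-weighted size distribution, measured by analytical centrifugation. A plate reader, like any DLS instrument, observes all sizes together. Its z-average may hold steady while an emulsion of a slightly soluble oil broadens or becomes bimodal, so ranking on that number could pass unstable formulations. Centrifugation resolves the distribution better by separating droplets before detecting them.

1. Every batch will be sampled on preparation and weekly at each temperature. Initial settings will be 1% v/v droplets in 2 mm cells, with speeds stepped from 500 to 4000 rpm.

2. Diameters will be calculated as d = √[18ηv/(Δρa)], from aqueous viscosity η, creaming velocity v, density difference Δρ and centrifugal acceleration a. We will use the oil's density and interpret relative changes, since neglecting the denser shell biases absolute sizes.

3. Cumulative distributions will be overlaid for each condition. We will tabulate their standard deviations, means and any coarse tails or second populations. A change will count when it exceeds replicate scatter, and broadening will count even if the mean is steady.

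4. Polydispersity will be added to the plate reader export, and aliquots will be inspected for large droplets by optical microscopy.

5. Matched emulsions of squalane, which is far less soluble, will be aged alongside. Coarsening with decane but little with squalane will support Ostwald ripening as the cause.

We expect faster coarsening in the warmer vials and at higher loadings. Neither a constant adsorbed particle fraction nor an extrapolation from the first few hours will be accepted as proof of stability. Conditions with only flat z-averages available will be classed as undetermined.

Evidence for this blind spot is limited to a few related copolymer systems. We will therefore let the paired measurements show whether it occurs here, and apply no correction factor to DLS values.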